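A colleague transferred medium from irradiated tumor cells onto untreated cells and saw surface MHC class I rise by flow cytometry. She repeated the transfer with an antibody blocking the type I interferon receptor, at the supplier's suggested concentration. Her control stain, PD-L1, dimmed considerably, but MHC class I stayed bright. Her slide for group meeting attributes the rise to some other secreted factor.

The slide goes beyond the evidence. Responses to one receptor can saturate at very different ligand doses, so signaling that escapes the antibody might sustain MHC class I while PD-L1 collapses. She should dilute recombinant interferon until both stains reach baseline, then pick a dose that fully induces MHC class I and covers the medium's likely activity. Against that dose, she should find a nontoxic antibody concentration that keeps MHC class I itself near baseline, and repeat the transfer alongside this control. Until the control works, interferon remains a candidate.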